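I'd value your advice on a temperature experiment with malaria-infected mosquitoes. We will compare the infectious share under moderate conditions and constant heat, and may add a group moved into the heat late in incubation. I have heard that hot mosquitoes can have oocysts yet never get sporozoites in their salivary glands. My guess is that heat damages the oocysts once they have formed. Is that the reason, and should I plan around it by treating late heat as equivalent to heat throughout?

Plan around the loss, but not around that explanation. The loss is established for at least one laboratory combination of Anopheles gambiae and Plasmodium falciparum. Almost every oocyst-positive survivor develops gland sporozoites at moderate temperatures. Above 28 °C the share plunges, reaching about one in seven when 30 °C is maintained from the blood meal. Midguts alone then exaggerate infectiousness around sevenfold.

Heat is the cause, but when it does the harm is unsettled. It might injure formed oocysts, as you suggest. It might instead act earlier, leaving oocysts that you can count but that never deliver sporozoites to the glands. You therefore cannot let a late hot spell stand in for continuous heat.

Here is how I would proceed.

1. Divide one infectious feed between 25 °C and your hottest temperature, starting immediately. If late heat matters to your question, make it a third group with its own measurements.

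2. Shortly before oocysts burst, dissect about 50 midguts from each group.

3. Score glands in about 50 mosquitoes per group on each of two late days. Days 12 and 15 suit 30 °C, and the 25 °C group should follow a few days later. These dissections are the essential addition.

4. Increase the samples if infections are scarce, and add later days if gland prevalence is still going up. Don't take early sporozoites as a sign that all is well, since those that succeed arrive faster in the heat.

5. Compare the tissues within each group, assuming infection does not affect survival. Where they agree, oocysts can serve for routine work. Where a hot group levels off well below its oocyst prevalence while the 25 °C group agrees, divide gland prevalence by oocyst prevalence to obtain conversion for your own strains.

Budget for gland dissections in every heated group, and report each regime's infectious share using its own measured conversion.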